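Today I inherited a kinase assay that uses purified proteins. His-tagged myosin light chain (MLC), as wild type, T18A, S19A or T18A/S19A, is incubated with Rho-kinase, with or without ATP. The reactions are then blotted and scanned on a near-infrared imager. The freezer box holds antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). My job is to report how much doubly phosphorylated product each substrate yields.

The quick route would be to divide the #3674 signal by total MLC. That could assign doubly phosphorylated product to S19A, which has only one of the two sites. Rho-kinase can still phosphorylate its T18, and #3674 recognizes that product on a membrane. A better scanner won't alter what the antibody binds.

So I should anticipate #3674 bands from wild type and S19A, with T18A and the double mutant blank. Anti-pS19 should pick out wild type and T18A. To get yields, I need to separate the products by phosphate number.

1. I'll blot all four substrates, with and without ATP, using all three antibodies. There is no endogenous MLC here, though a move into cells would require a vector control.
2. I'll rerun the reactions on 10% gels cast with 30 μM Phos-tag and 60 μM MnCl2. Wild type with the same His tag will be my mobility reference.
3. I'll wash the gels in transfer buffer containing 2 mM EDTA for 30 minutes, then in plain transfer buffer for 15, and transfer.
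4. I'll probe one replicate membrane per antibody. Unphosphorylated MLC runs lowest, followed by the singly and doubly phosphorylated forms. The decisive check is that #3674 marks S19A at the singly phosphorylated level, while neither phospho-antibody marks the double mutant.
5. I'll calculate yield from the total-MLC membrane as the two-phosphate density divided by the sum of all three densities.

I can't borrow validation from elsewhere. In native lysates this antibody sees only the di-phosphorylated band, probably because little MLC there carries pT18 alone. In immunofluorescence it hardly stains S19A cells, so any later imaging needs its own controls.

My expectation comes from one antibody on porcine aortic endothelial lysates, and step 4 will test it for purified protein. I don't know how bright S19A will be. If we switch to MLC kinase, which prefers S19, the band could fade or vanish.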